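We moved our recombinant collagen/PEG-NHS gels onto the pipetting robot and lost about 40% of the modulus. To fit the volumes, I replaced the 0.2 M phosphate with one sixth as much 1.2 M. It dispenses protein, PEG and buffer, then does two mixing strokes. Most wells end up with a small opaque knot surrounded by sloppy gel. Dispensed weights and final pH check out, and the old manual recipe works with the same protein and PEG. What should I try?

My best bet is that the gel sets around the concentrated buffer before it is mixed. Concentrated phosphate can precipitate collagen-type proteins, probably by salting out, and crosslinking traps the clump. If it raises the pH, that droplet also crosslinks faster. Final weights and pH would still look right.

Mix the buffer into the protein first, for at least 30 seconds and until completely clear. Initial cloudiness is no reason to cut the phosphate: gelatin peptides redissolve, though check that your collagen does. Add freshly dissolved PEG-NHS last. Immediately give each well about ten strokes at 70% of its volume. Chilling buys mixing time.

To separate the causes, compare both buffers at matched final composition, mixed by hand and by robot. If only robot wells fail, improve the mixing. If 1.2 M fails both ways despite premixing, or the premix stays cloudy, return to 0.2 M and recover the volume with more concentrated protein or PEG.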